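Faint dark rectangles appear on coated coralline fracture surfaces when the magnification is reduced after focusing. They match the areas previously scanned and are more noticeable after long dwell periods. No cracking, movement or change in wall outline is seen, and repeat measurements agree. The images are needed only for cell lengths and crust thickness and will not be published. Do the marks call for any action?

No action is needed. The rectangles are almost certainly ordinary scan marks, where the beam deposits a very thin carbon film from residual hydrocarbons and lowers the secondary electron signal. Slight charging can look similar. With stable outlines and repeatable measurements, neither matters for cell lengths or crust thickness, so there is no reason to recoat or repeat the images.

If a mark ever obscures a boundary, take the overview first, then focus on an adjacent patch and move back for the capture.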